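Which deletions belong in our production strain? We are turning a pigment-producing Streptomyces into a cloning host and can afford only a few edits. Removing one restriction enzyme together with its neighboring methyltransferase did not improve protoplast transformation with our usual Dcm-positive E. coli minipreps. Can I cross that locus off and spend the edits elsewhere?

Your deletion took the methyltransferase too. That can unsilence a nuclease targeting methylated DNA, so your minipreps may face a replacement barrier. Its frequency is unknown, so test before crossing anything off.

Disable just the endonuclease and rank that edit by its transformants per microgram divided by wild type's, using unprotected plasmid. Also transform your existing mutant with plasmid from itself, wild type and E. coli. Suspect replacement if its own works best and restoring the methyltransferase improves only the methylated preparations. In that case, keep the methyltransferase in your production strain.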